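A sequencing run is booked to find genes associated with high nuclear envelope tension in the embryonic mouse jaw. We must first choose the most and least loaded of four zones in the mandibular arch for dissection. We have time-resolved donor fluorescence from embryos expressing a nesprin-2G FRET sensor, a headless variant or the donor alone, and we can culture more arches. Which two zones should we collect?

A quick ranking by average lifetime, minus the headless value, could select zones for their autofluorescence and label loaded nuclei as compressed. The gene list would inherit both errors. Following the photons shows how to avoid them.

Load extends the sensor, reduces transfer and delays donor emission. Tissue contributes its own faster light, so the expected counts are

I(t) = IRF ⊗ [A·exp(−t/τauto) + B·exp(−t/τsignal)],

where IRF is the instrument response and ⊗ denotes convolution. The average (Aτauto + Bτsignal)/(A + B) falls as A rises, even at constant force. We therefore need τsignal alone.

One nucleus seldom determines two lifetimes. Obtain τauto and the IRF for the whole field using Poisson maximum likelihood, retaining a second exponential only if supported. Freeze them, sum each envelope's frames, and estimate A, B and τsignal. Since late background mimics slow decay, scan the cutoff and choose it by the same automatic goodness-of-fit criterion everywhere.

Now write, approximately,

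τsignal = construct's unloaded lifetime + local environmental effect + force effect.

Headless subtraction leaves force only when the first two terms match between constructs. Truncated controls generally do read shorter, but the nesprin-2G and NEMP1 pairs can run backwards in mouse limb buds. Evidence is narrow, so examine each term in the arch.

1. For the construct term, compare localisation and mean lifetimes. Donor-only should be longest, marking zero FRET without locating zero force.
2. For the environmental term, check that headless lifetimes stay level across all four zones. Distrust any pattern both constructs share.
3. For the force term, confirm that Rho-kinase inhibition shortens the sensor's lifetime relative to vehicle, and test whether stretch changes its mean or variance.

Comparing the full-length sensor with itself cancels the construct term, even if the control reads longer. Once the environmental and force checks pass, collect the zones with consistently longest and shortest τsignal across embryos. Label them higher and lower tension, without piconewton values.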